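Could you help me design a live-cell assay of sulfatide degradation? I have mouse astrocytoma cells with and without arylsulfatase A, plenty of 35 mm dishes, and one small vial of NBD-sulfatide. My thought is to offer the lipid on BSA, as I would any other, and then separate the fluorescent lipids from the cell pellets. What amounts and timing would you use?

Use the transfection reagent FuGENE HD as your carrier. It leaves three to four times as much label with deficient astrocytoma cells as BSA does, and it also beats Lipofectamine 2000, TurboFect and ExGen 500. It might form positive complexes that cling to cells, or it might simply disperse the lipid regardless of charge.

Take up 5 nmol NBD-sulfatide in 1.5 µL methanol, add 1.5 µL FuGENE HD, and pipette the mixture into the medium of one subconfluent dish. Allow 6 hours at 37 °C, rinse, and give fresh medium for 18 hours.

Collect that medium. With human fibroblasts, pellets show much weaker product signals than the liquid above them. Recover the released lipids on a C18 column, and extract your pellets as well to learn how your own lines divide the products.

Develop thin-layer plates in chloroform/methanol/acetic acid (190:9:1), with NBD-labeled sulfatide, galactosylceramide and fatty acid as markers. Attribute turnover to arylsulfatase A when galactosylceramide in the positive line clearly exceeds that in the deficient one.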